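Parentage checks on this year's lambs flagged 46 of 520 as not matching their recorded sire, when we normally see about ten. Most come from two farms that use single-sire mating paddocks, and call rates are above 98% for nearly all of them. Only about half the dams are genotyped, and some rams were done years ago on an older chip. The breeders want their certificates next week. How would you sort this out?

My best bet is a few wrongly identified rams or mating groups, since one error there fails many lambs. Sort the 46 by sire, sire's chip and sample plate, then count opposing homozygotes against every genotyped ram, using only reliable SNPs shared across chips. True pairs usually conflict at under 1%, and wrong ones at several percent.

If nearly all of a ram's lambs fail but match another ram, suspect swapped paddock records or ram samples. If they match nobody, his stored genotype may be wrong, especially if it's from the old chip and has never verified any progeny. Check allele coding and resample him.

If only some of his lambs fail, think of a fence jumper, a follow-up ram or mismothering after mobs were combined. Compare birth dates with mating dates, allowing about 147 days. Where dams are genotyped, a lamb matching its dam points to another sire, while failing both parents suggests mismothering or a sample swap. Resample if failures cluster by plate or collection order.

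Ask both farms today for mating records and fresh tissue from the implicated rams and any ungenotyped males, and book a rush run. Issue the 474 passing certificates on time, correct those with one clear, plausible alternative sire once the breeder confirms, and hold the rest for retesting with their dams.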